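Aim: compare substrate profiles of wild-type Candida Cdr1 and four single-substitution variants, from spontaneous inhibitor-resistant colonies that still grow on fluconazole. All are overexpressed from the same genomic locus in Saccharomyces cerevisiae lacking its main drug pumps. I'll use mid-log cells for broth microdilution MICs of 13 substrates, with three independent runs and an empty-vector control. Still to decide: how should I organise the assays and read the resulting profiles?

Let's picture a grid of six strains against 13 drugs. For each drug, the empty vector gives us the floor, and wild-type Cdr1 shows how much resistance the normal pump adds. We want to know where each variant sits relative to those two.

Could a variant simply put less pump in the membrane? The shared locus largely equalises transcription, although a substitution can still affect folding or trafficking. But these variants were recovered growing on fluconazole, so we have already selected for a working pump at the surface, making severe loss unlikely. A modest abundance change should also move substrates broadly in the same direction, though not by identical amounts. It would not readily explain an eightfold loss for one drug while others with similar resistance ranges stay unchanged. So the pattern across the panel gives us a useful internal check.

We also need room to see a change. If wild type is only twofold above the vector for a drug, or its MIC exceeds solubility, that drug tells us little. A range-finding plate will identify those cases.

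So we can go ahead, putting all six strains on the same plate for each drug, with twofold dilutions, constant solvent, matched inocula, and growth and blank wells. We use a buffered medium that supports this host, incubate at 30°C, and fix the endpoint beforehand, say 80% inhibition at 48 hours. Then we plot log2 of variant MIC over wild-type MIC as a heat map, with the vector alongside. We treat one dilution as ordinary assay variation and reproducible shifts of fourfold or more as meaningful. Selective or opposing shifts indicate an altered substrate profile, while a flat profile means that the variant has retained its substrate range. A general shift indicates changed overall pump capacity, and only then would we need a plasma membrane blot to separate amount from activity.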